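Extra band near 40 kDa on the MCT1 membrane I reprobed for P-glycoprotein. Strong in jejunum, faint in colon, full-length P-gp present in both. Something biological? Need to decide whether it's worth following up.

It's most likely leftover MCT1 signal, since MCT1 runs at about 40 to 45 kDa and stripping is often incomplete. Overlay your original MCT1 image first.

- If the position and lane pattern match, it's carryover. Probing a fresh membrane for P-gp alone should remove it.
- If the pattern differs (MCT1 is usually stronger in colon), suspect P-gp proteolysis, because jejunum carries more pancreatic protease. Re-extract well-rinsed tissue, keeping it cold with fresh inhibitors.
- If it survives both, run a secondary-only control for nonspecific binding.

I'd only follow it up if it persists in carefully prepared samples and a second P-gp antibody also detects it.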